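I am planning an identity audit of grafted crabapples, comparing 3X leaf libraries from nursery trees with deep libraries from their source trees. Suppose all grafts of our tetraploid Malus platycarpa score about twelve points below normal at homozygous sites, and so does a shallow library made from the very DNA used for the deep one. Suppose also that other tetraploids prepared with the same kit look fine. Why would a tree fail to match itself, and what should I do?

The same DNA cannot differ genetically from itself, so, barring a mix-up, the gap is genotyping error. This occurs in tetraploid M. platycarpa at low coverage and can exceed ten percentage points. Neither kit differences nor tetraploidy alone explains it. The mechanism is unknown. A plant compound might interfere with library amplification, or divergent subgenomes might confuse mapping and calling, but both are guesses, so don't count on extra purification or a new aligner to cure it.

Make two 3X replicates of each source tree, preferably from independent extractions, alongside the grafts. Score them against their deep libraries, separately at homozygous and heterozygous sites, and compare them with a well-behaved tetraploid. Repeat any single low replicate. If both are low, verify the deep library's identity and review the mapping and calling.

Keep the shared cutoff for sources that agree with the pool. If this tree's gap persists, judge its grafts against its own replicates. That looser standard may admit a related tree, so confirm by deeper genotyping before you certify or relabel any graft.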